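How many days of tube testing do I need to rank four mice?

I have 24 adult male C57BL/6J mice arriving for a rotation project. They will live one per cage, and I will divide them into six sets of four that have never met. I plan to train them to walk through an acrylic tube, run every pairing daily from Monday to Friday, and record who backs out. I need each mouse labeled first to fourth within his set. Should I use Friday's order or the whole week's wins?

Best answer: Either could label noise. When strangers meet only in the tube, expect winners to keep reversing throughout the week. Quick settling is typical of cagemates, who already have relationships. A brief push probably reveals dominance but offers too little territorial interaction to establish it, so give your mice that interaction first.

1. Build each set from different litters, matched within two weeks of age and about two grams. House them singly for five to seven days beforehand and throughout.

2. Run a resident-intruder round robin, which is the change that matters most. Under dim red light, each pair meets for 30 to 60 minutes, once in each male's home cage. That makes n(n−1) encounters, or twelve per set over about six days. Supervise them under your approved injury limits.

3. Time fleeing, avoidance, curling up and upright fending. Calculate A/(A+B), where A is one male's defensive time and B is his opponent's. Higher shares predict lower tube rank better than raw durations do. Don't rely on attacks, or on weight in matched sets.

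4. Hold daily tube tournaments for at least seven days, with two round robins each day and the animals' order reversed in the second.

5. Confirm that a hierarchy exists, since random wins also yield a ranking. Plot Elo ratings, which move more after upsets. Score stability between successive round robins from zero (all ranks change) to one (none do). Count each pair's consecutive repeated outcomes, resetting to zero at reversals and capping at four. Compare stability and repeats with simulated coin-flip contests.

6. Require unchanged ranks for at least four round robins before any manipulation. Expect first place to be steadiest, and don't assume the same of last place.

This advice rests on C57BL/6J males in one laboratory, and results elsewhere are mixed, so measure your own reversal rates. Longer tube-only testing might eventually settle too. To separate territorial experience from practice, include time-matched tube-only sets.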